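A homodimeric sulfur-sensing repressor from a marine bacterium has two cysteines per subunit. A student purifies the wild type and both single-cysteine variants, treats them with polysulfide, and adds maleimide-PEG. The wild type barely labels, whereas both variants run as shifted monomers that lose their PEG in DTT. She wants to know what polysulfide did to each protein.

Work forward from what a lone cysteine can become. It may carry a free persulfide or longer chain, which accepts PEG through a linkage that DTT cuts. Alternatively, having lost its usual partner, it may join another subunit through a sulfur bridge. If labeling cleaves that bridge, the product is again monomer with removable PEG. The cleavage mechanism is inferred, and the evidence is qualitative.

Two starting states thus converge on one band. That band indicates incorporated sulfur but allows anything from no dimer to all dimer. The states differ before labeling, so that is when they must be measured.

She should therefore run each treated protein unlabeled, labeled, and labeled then reduced, using non-reducing SDS-PAGE without boiling. With dimer intensity D and monomer intensity M from the unlabeled lane, the crosslinked share is D/(D + M). Each variant needs its own value, because one may dimerize fully and the other partly.

For the wild type, a monomer that resists labeling suggests an internal bridge. Gains in multiples of 32 Da without iodoacetamide alkylation would distinguish a polysulfide bridge from a disulfide.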